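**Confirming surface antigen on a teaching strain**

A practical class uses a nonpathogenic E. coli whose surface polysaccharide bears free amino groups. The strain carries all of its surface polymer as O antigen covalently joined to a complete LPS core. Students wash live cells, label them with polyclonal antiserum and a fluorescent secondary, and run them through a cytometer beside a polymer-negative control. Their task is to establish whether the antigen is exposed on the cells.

Antibody staining reports only the polymer that stays on cells through the washes. That becomes a problem in deep-rough strains with loose, amino-bearing capsule, which may need dilute formalin before washing to hold it in place. Here the polymer is covalently attached to LPS, so ordinary washes will not strip it and prior fixation is unnecessary. Stain the live cells as planned, subtract the secondary-only mean fluorescence, and compare with the polymer-negative strain. A clear signal above that control shows that the O antigen is exposed.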